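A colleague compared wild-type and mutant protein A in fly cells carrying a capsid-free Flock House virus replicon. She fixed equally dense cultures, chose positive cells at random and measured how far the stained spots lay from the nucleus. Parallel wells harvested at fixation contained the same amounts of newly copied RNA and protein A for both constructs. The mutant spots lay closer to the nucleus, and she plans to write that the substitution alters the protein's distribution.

Her reading is sound. Had the mutant replicated less, its appearance might have reflected that weakness, and she would have needed unrelated replicon mutants with equally reduced replication and protein. Here, RNA copying and protein A levels equal those of wild type at fixation, so wild type is already the right comparator. She should summarize distances per cell and report the shift for this replicon. Because viral localization findings vary between laboratories and systems, she should confirm that it recurs in independent transfections. No additional mutants are required.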